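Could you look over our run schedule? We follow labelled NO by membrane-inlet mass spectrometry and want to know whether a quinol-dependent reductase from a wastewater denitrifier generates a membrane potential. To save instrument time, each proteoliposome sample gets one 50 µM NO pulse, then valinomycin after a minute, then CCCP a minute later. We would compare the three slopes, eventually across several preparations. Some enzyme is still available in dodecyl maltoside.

Spend your first session on that leftover enzyme. Valinomycin can inhibit a quinol-dependent NO reductase directly, whatever detector you use, and both your later slopes would include that effect. A loss of roughly a third would turn a doubling into an unconvincing rise. This is known from only one enzyme, which is why yours needs testing.

With your usual donor and doses, measure the solubilised protein with vehicle, valinomycin, CCCP and both compounds. There is no gradient to release, so f = treated rate / vehicle rate isolates direct effects. Select a protonophore with f close to 1, beginning with 10 µM CCCP, and apply it alone to fresh liposomes. Correcting an inhibited ratio by dividing by f is crude, because partitioning changes between detergent and lipid.

Replace the sequential design with separate coupled and uncoupled runs. Your three slopes would each belong to a different NO concentration, and NO above about 20 µM can inhibit, sometimes visibly only after uncoupling. Record until it is exhausted, and subtract an enzyme-free blank to allow for inlet and chemical losses. Plot rate against concentration and choose one point near the optimum, probably 5–10 µM. Uncoupled rate divided by coupled rate at that point is your respiratory control ratio.

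Next, rule out a donor-generated gradient by trying two systems, such as phenazine methosulfate/ascorbate and menadione/dithiothreitol. A non-electrogenic cytochrome c-dependent NO reductase, assayed under matching conditions, should give no stimulation.

For comparisons between preparations, incorporate an aa3-type oxidase too and divide each NO ratio by its oxygen ratio. This accounts for overall batch quality, although the enzymes generally sit in different vesicles.

A consistent, controlled value around 2 favours electrogenic turnover but leaves pumping and the proton path open. If you obtain about 1 with inhibition excluded, measure voltage directly, since a slow step insensitive to the gradient could conceal charge movement.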